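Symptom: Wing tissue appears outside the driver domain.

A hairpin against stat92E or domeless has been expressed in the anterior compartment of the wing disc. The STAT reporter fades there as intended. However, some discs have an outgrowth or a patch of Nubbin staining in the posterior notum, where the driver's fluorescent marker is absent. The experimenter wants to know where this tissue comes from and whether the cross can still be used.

Likely cause: The knockdown has made the anterior a stronger source of Unpaired (Upd), whose expression the pathway normally restrains. Posterior cells remain responsive and can receive enough to lose notum identity. Replacing the driver stock or trying another hairpin is unlikely to help, because successful knockdown itself produces the effect.

Confirm it: Measure posterior reporter intensity against the same region in separate, age-matched control discs. Comparing the two sides of one disc conceals the increase. Check for reduced mirror, and follow upd by in situ hybridization through third instar, looking for strong expression that stays broad in the depleted region.

Fix it: For local inhibition, use Domeless lacking its intracellular domain. This receptor traps Upd as it blocks signalling, though the block may be weaker. To test the explanation, coexpress it with a dome hairpin directed against the deleted region. The ectopic wings should vanish if escaping ligand is responsible. Evidence for this rescue rests on fate, so measure the reporter too.

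Avoid using a posterior driver as a reciprocal control, since posterior cells need JAK/STAT to survive and cycle.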